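Fluorescent probes for the lipid PI3P are supposed to map the cell's sorting vesicles. By binding the lipid they also withhold it from its normal users, and the central recycling compartment scatters, even in dimly labelled cells.

The stain SiR-actin is supposed to show a living cell's skeleton. Even at low doses it can produce actin clumps and membrane bulges, probably by holding filaments together too firmly. With either label, a small amount can rearrange its target.

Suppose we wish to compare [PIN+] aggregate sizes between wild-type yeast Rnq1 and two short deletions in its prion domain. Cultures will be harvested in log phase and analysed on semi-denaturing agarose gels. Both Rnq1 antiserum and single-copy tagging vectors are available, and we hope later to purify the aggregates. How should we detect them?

An expressed tracer would enter working assemblies, as those labels do, and could change them. Here a tagged prion domain might even out the sizes and make important deletions seem neutral. That is only a suspicion for Rnq1, but in the yeast prion Sup35 such a fragment erases one deletion's effect, despite single copy, native promoter and matching mutation.

Keeping expression low is therefore insufficient. Use the antiserum first, on tracer-free strains at matched protein levels. For purification, tag full-length Rnq1 carrying each deletion, run tagged and untagged strains together, and accept only constructs that preserve the direction and approximate size of the untagged differences.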